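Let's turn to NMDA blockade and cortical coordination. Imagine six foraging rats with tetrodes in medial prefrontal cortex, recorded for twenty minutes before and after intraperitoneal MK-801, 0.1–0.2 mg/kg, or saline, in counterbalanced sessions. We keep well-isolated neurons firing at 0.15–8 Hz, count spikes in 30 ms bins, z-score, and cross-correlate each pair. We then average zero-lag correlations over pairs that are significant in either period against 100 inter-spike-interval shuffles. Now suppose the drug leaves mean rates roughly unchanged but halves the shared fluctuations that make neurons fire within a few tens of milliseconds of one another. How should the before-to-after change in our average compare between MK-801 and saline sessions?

Twenty minutes gives you 40,000 bins, so the sampling error on each correlation is roughly 0.005, against plausible correlations of roughly 0.02–0.05 in coupled pairs. Your 30 ms bins capture much of the co-firing in question. With rates unchanged, each neuron's variance remains dominated by its own spiking noise, so z-scoring divides by about the same amount in both periods. Halving the shared covariance therefore roughly halves the correlation.

Sparse firing could obscure this in your slowest cells. Two 0.15 Hz neurons give only 180 spikes each and about one chance coincidence, making their estimate coarse. Two 2 Hz neurons, however, give about 144 chance coincidences, and a correlation of 0.03 adds roughly 70 more, falling to 35 after the drug. Unless nearly all your cells sit at the bottom of the range, that loss will show across pairs.

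Selection could also distort the average, since 100 shuffles give a rough threshold and admit some chance pairs. However, accepting significance in either period treats before and after symmetrically and retains pairs that weaken below threshold. Averaged over that same set, chance inclusions may soften the proportional drop, but should neither erase it nor create one under saline.

You should see a clear fall after MK-801 and little systematic change after saline. Expect the drug average to approach half its baseline, for example from 0.03 to roughly 0.015–0.02, taking the halving to refer to shared covariance.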